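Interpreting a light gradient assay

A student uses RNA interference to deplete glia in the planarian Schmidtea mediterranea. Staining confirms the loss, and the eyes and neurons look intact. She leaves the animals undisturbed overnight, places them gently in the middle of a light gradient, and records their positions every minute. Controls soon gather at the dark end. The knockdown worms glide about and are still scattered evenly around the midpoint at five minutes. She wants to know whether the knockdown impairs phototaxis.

These knockdown worms already fail when rested, so the ordinary assay is sufficient. Rested testing misleads when glia-depleted animals reach the dark almost as quickly as controls. Such animals may falter only after sustained activity, and they should be assayed again after about 20 minutes of shaking under direct light. Here, performance is at chance from the outset, and that challenge would have little left to expose.

The student should therefore analyze the recordings she has, keeping every worm that never arrived. At each minute after time zero, she tests each group's mean position against the midpoint with a one-sample t-test. With five time points per group, the Bonferroni threshold within that group is 0.05/5, or 0.01. She also compares knockdowns directly with controls, allowing for repeated measurements and batches.

Speed and heading will help her decide whether the worms move poorly or steer poorly. A clear group difference supports the conclusion that the knockdown impairs phototaxis. Attributing it to glia takes further evidence, because the targeted gene may also act in other tissues.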